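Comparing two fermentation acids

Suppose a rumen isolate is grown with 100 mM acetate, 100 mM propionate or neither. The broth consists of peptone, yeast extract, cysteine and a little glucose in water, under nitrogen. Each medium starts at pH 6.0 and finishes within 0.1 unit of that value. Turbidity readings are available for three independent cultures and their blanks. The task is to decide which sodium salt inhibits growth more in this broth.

Such readings arise because multiplying cells scatter light, so an inhibited culture stays clearer than its control. When a medium contains concentrated buffer, part of that difference can come from buffer and acid acting together, even if the buffer alone is harmless. Several buffer levels must then be compared. This recipe has no added buffer, and its pH held steady, so the ordinary calculation applies. Subtract the blanks, divide each acid reading by the same culture's acid-free reading, and compare the mean ratios with their uncertainty. The lower ratio indicates stronger inhibition.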